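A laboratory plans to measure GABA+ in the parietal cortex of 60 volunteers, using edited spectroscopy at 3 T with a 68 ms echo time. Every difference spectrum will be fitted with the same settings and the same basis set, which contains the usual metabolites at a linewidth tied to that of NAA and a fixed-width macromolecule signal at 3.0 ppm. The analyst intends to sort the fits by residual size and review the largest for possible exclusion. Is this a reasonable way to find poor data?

The basis already has a macromolecule component at 3.0 ppm, and GABA cannot widen on its own. That matters because residuals can mislead when this component is missing and GABA is free to broaden. The fitted peak can then spread over a neighbouring feature at 3.2 ppm, leaving a clean residual while its estimates track grey matter fraction, a proxy for accuracy, less well. This model lacks that freedom. The analyst is also comparing spectra under one fixed model, where an unusually large residual is a useful warning of a bad spectrum or a missing signal.

The screening therefore follows the ordinary procedure.

1. Fit all 60 spectra with identical settings, so that differences between residuals reflect differences between spectra.
2. As in any such analysis, plot the components, baseline and residual over the mean spectrum from 2.8 to 3.4 ppm. The peak should sit where it belongs, with the baseline staying out of it.
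3. Calculate the root mean square residual over the same frequency range for each spectrum. Divide it by a reference amplitude so that differences in overall signal scale do not decide the order.
4. Sort the values and open the spectra that stand well apart from the rest. Look for excess noise, poor shimming, lipid contamination and subtraction artefacts.
5. Exclude spectra that fail quality criteria set in advance. If an otherwise good spectrum leaves a distinct peak, consider whether it contains a signal that the basis lacks.
6. For the retained spectra, add the GABA and 3.0 ppm macromolecule estimates and report the total as GABA+.

A modest residual at 3.2 ppm that appears throughout the sample is no reason to single out any one volunteer. The laboratory should go ahead as planned and review the largest residuals first.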